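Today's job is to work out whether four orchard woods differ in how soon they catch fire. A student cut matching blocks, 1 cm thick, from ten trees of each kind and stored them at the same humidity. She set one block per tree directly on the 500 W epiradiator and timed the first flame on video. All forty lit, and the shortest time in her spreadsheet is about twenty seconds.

Would direct contact have hidden any differences? It can with fine fuels such as grass, which may flame on landing and need holding above the disc to give a measurable delay. These are solid blocks, though, and twenty seconds is far beyond the moment needed to position one. The heating has left plenty of delay to compare, so her arrangement stands. I will compare the four woods by ordinary analysis of variance, check the residuals, and report means with confidence intervals and the test conditions.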